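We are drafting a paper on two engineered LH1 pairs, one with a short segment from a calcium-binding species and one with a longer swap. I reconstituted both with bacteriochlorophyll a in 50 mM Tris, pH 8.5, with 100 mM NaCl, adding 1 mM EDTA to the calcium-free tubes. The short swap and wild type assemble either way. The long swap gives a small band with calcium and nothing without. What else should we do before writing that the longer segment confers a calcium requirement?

Hold that sentence until you have tested the long swap without NaCl. Your buffer exceeds 0.11 M in ionic strength, and about half that can erase calcium-free assembly of a barely stable construct. Salt could also explain the small band with calcium. Your other pairs may just be sturdier, so they cannot vouch for the buffer.

1. Audit each solution using I = ½Σcz², with c in moles per litre and z the charge of each ion. Include EDTA and its counterions, since multiply charged species count heavily. Aim for about 0.02 M.

2. Make fresh buffer from 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL. It comes to about 0.015 M provided you add no salt and avoid back-titrating. This is the decisive change. Standard phosphate is no substitute, because it sits near 0.12 M and precipitates calcium.

3. Keep each α with its matching β, as wild-type β may not work. Introduce pigment and record spectra at 0.9%, 0.75% and about 0.64% octyl glucoside to find where B820 forms best.

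4. Halve the preparation, supplement one half with 5 mM CaCl₂, and hold both at 4 °C to develop LH1. Run a calcium-free companion with 15 mM NaCl, which adds the same ionic strength.

5. Repeat at several NaCl levels up to your original 100 mM. My figures have a slim basis, and this will reveal where your own construct fails. If material allows, also try the donor's carotenoid, which may improve assembly with calcium.

6. Quantify both complexes relative to unbound pigment, and tabulate peak wavelengths independently. Calcium can increase the amount without moving the band.

Should a weaker calcium-free band emerge, write that calcium enhances assembly, stating by what factor and at what ionic strength. Should it remain absent, write that you detected no calcium-free assembly in the conditions tested.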